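A hasty reader takes a small PCR peak at the spliced size of plant bZIP60 RNA as proof of splicing. Entirely unspliced template can give that peak too, probably because a double hairpin causes a copying error.

Similarly, enzymes that digest transfer RNA for mass spectrometry leave certain modified uridines partly in an unexpected heavier form, probably made during cleavage, so the ordinary form is undercounted. Both enzyme treatments yield something that nobody intended.

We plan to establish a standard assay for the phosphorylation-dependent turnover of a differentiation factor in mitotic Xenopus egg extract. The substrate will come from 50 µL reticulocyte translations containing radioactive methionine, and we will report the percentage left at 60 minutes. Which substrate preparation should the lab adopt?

Translation is another enzyme treatment with room for side products. The lysate takes the place of the polymerase or digest, and its kinases can deliver protein that is already phosphorylated. With one muscle factor, this lets more molecules reach a protected, hyperphosphorylated state in extract, understating degradation. Check each new substrate as follows.

1. Equilibrate desalting spin columns in 20 mM Tris-HCl, pH 7.5.
2. Reserve some translation untreated. Incubate an equal portion with alkaline phosphatase beads for 30 minutes at 37°C.
3. Pass each through a column, leaving the beads behind.
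4. Add 2 µL of each to 18 µL of the same extract at 25°C.
5. Compare the summed bands with time zero, and adopt the treatment if it gives more complete loss.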